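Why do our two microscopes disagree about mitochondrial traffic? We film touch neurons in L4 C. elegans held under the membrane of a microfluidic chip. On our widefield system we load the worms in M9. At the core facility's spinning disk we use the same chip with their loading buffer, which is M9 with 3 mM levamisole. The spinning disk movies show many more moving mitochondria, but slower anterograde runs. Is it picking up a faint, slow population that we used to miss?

In these neurons, 3 mM levamisole roughly doubles the fraction of mitochondria that move and cuts anterograde speed by about a quarter. The extra movers appear even inside a chip, so your buffer could produce this pattern without any help from the optics.

Test it on one microscope. Image L4 animals in the chip without drug, in the chip with drug, and on agarose with drug, starting with about 15 per group. Keep chip pressure, axonal region, movie length, and movement threshold constant, and confirm that faint mitochondria are equally visible.

Divide movers by total mitochondria for each worm, then run an ANOVA with corrected pairwise tests. If the drugged chip group resembles the agarose group, levamisole explains the gap. If the two chip groups agree and agarose differs, suspect the mounting. Analyze speed separately, since it can shift the opposite way.

Then compare the microscopes using plain M9 on both, and don't pool your existing movies. These effect sizes rest on limited evidence, so let your own controls set the numbers.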